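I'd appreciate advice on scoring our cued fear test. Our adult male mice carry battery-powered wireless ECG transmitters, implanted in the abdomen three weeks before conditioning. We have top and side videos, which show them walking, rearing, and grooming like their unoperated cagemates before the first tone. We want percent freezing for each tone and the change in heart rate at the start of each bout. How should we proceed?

Calibrate a motion threshold against blinded human scoring, then apply it to all your videos. Wireless equipment undermines that approach when a load on the head leads mice to rest it on the floor or wall, where resting and freezing look alike. Your transmitters are abdominal and the animals move normally, so ordinary scoring is appropriate.

Choose clips from several mice, covering both baseline and tones. Have an observer mark freezing as the absence of all movement except breathing, using a minimum duration fixed in advance, such as one second. Tune the software to match, confirm agreement on clips you did not use for tuning, and keep the settings constant.

For each tone, divide the seconds frozen by the tone's duration and multiply by 100. Report baseline freezing alongside those values.

Finally, synchronize the video and ECG clocks, extract heart rate around each freezing onset, and subtract the rate just before it. Average the bouts within each mouse before comparing across animals. Both measurements can come from the mice you already have.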